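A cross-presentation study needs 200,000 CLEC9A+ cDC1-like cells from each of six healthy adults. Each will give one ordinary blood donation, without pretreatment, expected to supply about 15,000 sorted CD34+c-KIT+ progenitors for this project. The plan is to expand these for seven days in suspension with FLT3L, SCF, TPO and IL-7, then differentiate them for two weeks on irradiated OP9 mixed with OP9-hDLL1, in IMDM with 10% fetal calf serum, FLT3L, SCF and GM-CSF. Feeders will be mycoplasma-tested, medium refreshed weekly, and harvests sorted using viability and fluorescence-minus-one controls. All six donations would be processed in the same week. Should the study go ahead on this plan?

Obtaining 200,000 cells from 15,000 progenitors requires about 13 sorted cDC1-like cells per starting cell, in every donor. If harvesting and sorting recover 60 percent, the cultures must actually contain about 22 per starting cell. For illustration, tenfold expansion during the first week would still leave each expanded cell needing to produce more than two cells of the desired type.

The biology of the recipe is reasonable. FLT3L supports dendritic cell development, Notch stimulation through DLL1 favours the cDC1 fate, and GM-CSF can assist differentiation. Irradiation restrains feeder overgrowth, mycoplasma testing removes one cause of poor cultures, and the sorting controls support credible gates. Weekly feeding is plausible at modest cell densities. All of these could be satisfactory, however, and the harvest could consist of correctly identified cells in insufficient numbers.

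That outcome is a substantial risk because the progenitors come from unmobilized adult blood. They generally proliferate less than cord blood progenitors, vary between donors, and include many cells already biased towards other lineages. Expansion raises total cell numbers without necessarily preserving dendritic potential in proportion, and only a fraction of the final culture will express CLEC9A. The required yield is not impossible, but nothing supplied shows that this source achieves it under these conditions.

The schedule makes a shortfall expensive. Processing all six donations in one week commits every sample before the first three-week culture gives an answer. Donors ordinarily must wait at least eight weeks to give again, and pooling would destroy the individual comparisons. A pilot costs roughly three weeks and tests the assumption on which everything else depends.

The six collections should therefore wait while the complete protocol is run on two separate unmobilized adult samples, counting viable CLEC9A+ cells after sorting. If both comfortably exceed 13 per input progenitor, the study can proceed on this plan. If either falls short, the measured yield should be used to reduce the assay's cell requirement or secure more progenitors, for example by leukapheresis, before the study donors are booked.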